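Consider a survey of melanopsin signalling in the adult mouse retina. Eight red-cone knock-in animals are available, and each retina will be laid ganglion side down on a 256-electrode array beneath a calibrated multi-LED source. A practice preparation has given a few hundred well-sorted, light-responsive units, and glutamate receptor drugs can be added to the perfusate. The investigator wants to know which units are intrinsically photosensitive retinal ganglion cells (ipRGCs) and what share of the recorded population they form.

A full survey needs two classifiers, and a unit qualifies by passing either. The customary one, firing under synaptic blockade, finds only about a third of putative ipRGCs with 10 s steps. Weak melanopsin currents probably adjust synaptically driven firing without producing spikes alone, so they must be sought before drugs are added.

First design melanopsin-high and melanopsin-low spectra matched for both cone opsins. Rod excitation may differ, but even the low spectrum must transiently saturate rods. Dark-adapt for 90 minutes, then interleave ten 10 s steps of each, separated by 80 s of darkness.

Measure firing in the first 0.5 s, the last 5 s and the 10 s after offset. A unit passes if the high spectrum gives greater late or post-stimulus firing (t-test, p < 0.0025) without an equivalent onset increase. Rods and cones dominate the onset, so widespread differences there suggest poor matching or insufficient brightness.

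Next apply 80 µM DNQX and 130 µM DL-AP4, and confirm that responses to 500 ms flashes vanish. Deliver ten 10 s steps of 460 nm light, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Slide a 10 s window from onset until 15 s after offset, passing units whose peak firing exceeds the preceding 10 s baseline (p < 0.0025).

Pool the two lists, and never require agreement. They barely overlap, probably because sensitive M1 cells fire persistently or enter depolarization block during the spectral steps. Label blockade-positive units as probably M1-enriched, spectral-only units as putative non-M1, and the rest as having no detected melanopsin input.

Anatomy predicts roughly 5%, although reaching that figure validates no individual assignment. The spectral test does not prove intrinsic photosensitivity, and M5 cells may escape both tests. Results are mixed across laboratories, so check the procedure in melanopsin-knockout retinas. Roughly a third of positives could be false, and thresholds should be tightened against this control when purity matters most.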